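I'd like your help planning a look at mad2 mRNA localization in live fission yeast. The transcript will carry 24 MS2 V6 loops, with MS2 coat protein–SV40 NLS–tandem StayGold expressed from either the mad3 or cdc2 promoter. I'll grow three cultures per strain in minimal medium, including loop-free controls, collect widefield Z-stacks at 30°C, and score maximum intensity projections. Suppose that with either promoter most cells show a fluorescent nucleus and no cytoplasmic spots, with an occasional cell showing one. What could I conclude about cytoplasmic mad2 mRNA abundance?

We can begin with what ought to be there. The mad2 message is scarce, at roughly two to four copies per cell, and must reach the cytoplasm to be translated. With a cytoplasmic mean of two or three, random sampling leaves only about 5–14% of cells empty. Mostly empty cells imply a mean of perhaps 0.2, around tenfold lower, so ordinary scarcity is a poor explanation.

Now let's budget the label, very roughly. In a 100 fL cell, 1 nM is about 60 molecules, and three fully coated messages need about 150 coat proteins. A few thousand proteins sounds ample, but the SV40 NLS keeps returning them to a nucleus occupying about 8% of the cell. With 2000 proteins and hundredfold nuclear enrichment, only about 200 remain outside, or 2 nM of dimer. That is comparable both to the concentration of binding sites and to the nanomolar dissociation constant, so we cannot assume full occupancy. Messages may leave the nucleus coated, but V6 loops bind relatively weakly. If protein dissociates over minutes and is reimported while the message lasts tens of minutes, spots fade. Nuclear haze and projection background then hide them.

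A stronger promoter need not rescue this, because most extra protein enters the nucleus and adds haze. Both strains share the same NLS, and loop-free controls only test for false spots. Alternatively, the loops might destabilize the message or block export, but a tenfold effect from V6 seems less likely than poor labelling, given where we see the fluorescence.

We therefore could not conclude that cytoplasmic mad2 mRNA is absent or unusually rare. Most likely, a few messages per cell are present but underlabelled. We should run single-molecule FISH on the tagged strains and wild type, where normal cytoplasmic counts would confirm a detection failure. For live imaging, we should add a nuclear export signal or weaken the NLS, then check that spot counts approach the FISH values.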